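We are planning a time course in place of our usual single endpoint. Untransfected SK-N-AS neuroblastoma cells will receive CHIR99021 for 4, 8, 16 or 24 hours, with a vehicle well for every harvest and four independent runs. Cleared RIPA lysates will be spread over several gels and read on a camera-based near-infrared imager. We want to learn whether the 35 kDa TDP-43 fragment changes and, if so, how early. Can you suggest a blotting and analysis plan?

A hurried blot could suggest that nothing happens at any time, even if the fragment falls by more than half. The familiar Proteintech 10782-2-AP can give a convincing full-length band without reliably detecting the basal fragment, although its immunogen overlaps that fragment. Extra time points cannot reveal the decline of a band you never detected, and longer camera exposures raise background too.

1. Begin with the mouse monoclonal Abcam ab57105.
2. Pilot it on spare vehicle lysate. Support for this choice is limited and experience varies between labs, so probe duplicate lanes with the polyclonal and its anti-rabbit secondary. Proceed with an antibody whose fragment band remains measurable when you load well under half as much. A blank at 35 kDa should make you doubt detection before you doubt cleavage.
3. Put each complete run on one 4–12% gel, with equal protein per lane, and wet-transfer to PVDF.
4. Block, incubate with ab57105 at 1:1,000 overnight at 4°C, and detect with a near-infrared anti-mouse secondary. Read a loading control in the other channel.
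5. Take short and long exposures. Seeing the fragment will probably require overexposing the 43 kDa band. Measure each band in a raw frame where it is unsaturated, and check that full-length signal does not bleed into the fragment's box.
6. After subtracting local background, calculate full-length/loading control, fragment/loading control and fragment/full-length. Divide each by its time-matched vehicle value from the same gel, and plot against time. The two fragment curves should agree.
7. With spare wells, confirm that TDP-43 knockdown weakens both bands. A caspase-generated fragment should rise with staurosporine and fall with Q-VD-OPh.

Any decline tells you when the soluble fragment was lost. Reduced cleavage, faster clearance and aggregation all remain possible explanations.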